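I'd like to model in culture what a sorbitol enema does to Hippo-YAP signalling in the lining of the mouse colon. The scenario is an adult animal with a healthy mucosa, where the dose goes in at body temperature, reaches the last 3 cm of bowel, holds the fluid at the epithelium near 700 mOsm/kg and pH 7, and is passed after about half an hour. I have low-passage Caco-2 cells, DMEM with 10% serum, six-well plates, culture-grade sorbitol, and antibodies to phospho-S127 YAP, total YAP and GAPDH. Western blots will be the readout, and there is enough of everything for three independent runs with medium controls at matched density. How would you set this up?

The dose translates easily. DMEM is around 330 mOsm/kg, so roughly 0.35 M sorbitol brings it near 700. Because your figure applies at the epithelium, the missing mucus needs no dose correction. Little sorbitol should be metabolised in half an hour, dissolving it directly in medium avoids diluting the salts, and GAPDH abundance is unlikely to shift that quickly.

The serum worries me more. Along with feeding the cells, it supplies lysophosphatidic acid and sphingosine-1-phosphate, which inhibit LATS and can lower S127 phosphorylation within your treatment window. An intact colonic surface isn't bathed in serum. Fresh 10% serum could therefore pull your control down and make sorbitol look potent simply for opposing a stimulus the mouse never receives. Free plastic pushes the same way, since spreading cells keep YAP active, whereas mature surface colonocytes largely hold it in check. Matching density makes the wells comparable but could leave them all resembling a healing wound. I am fairly confident of that baseline shift, though less sure how much it would alter the response.

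Sorbitol may also move YAP into the nucleus by routes that override S127, so your blots will support a claim about phosphorylation without settling transcriptional activity.

I would grow the cells for two to three weeks past confluence, then rest them overnight in serum-free DMEM and treat without serum. Give intact monolayers 30 minutes at 37 °C in DMEM with or without sorbitol, both equilibrated to pH 7. Aspirate, lyse directly in SDS sample buffer, and compare phospho-S127 to total YAP within each of your three runs, with GAPDH for loading. If the baseline is already high and moves only a little, that may well be the right answer for healthy mucosa.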